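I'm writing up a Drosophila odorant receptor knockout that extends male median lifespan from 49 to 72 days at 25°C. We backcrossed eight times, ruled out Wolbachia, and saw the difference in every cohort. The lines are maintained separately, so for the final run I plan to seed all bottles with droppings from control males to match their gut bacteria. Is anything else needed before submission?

Please skip the droppings. They could give every line Nora virus, a common, easily missed infection spread in feces. An infected control can make an ordinary mutant seem about 30–60% longer-lived, and none of your checks excludes that. Sharing the virus is no remedy, since its cost appears to depend on genotype. With a control at 49 days, I would do the following.

1. Assay both stocks for Nora by RT-qPCR once flies are at least three weeks old, including a known positive and a fly reference gene.
2. If either carries it, bleach embryos of both (3%, three minutes), then give two one-minute washes in distilled water.
3. Restore gut bacteria with cultured commensals or fresh food.
4. Confirm negatives after at least two generations. Routine flipping can apparently reinfect stocks, so handle these apart and test old flies in every run.
5. Repeat three independent cohorts alongside a second wild type, comparing cohort medians by ANOVA with corrected comparisons.

That 30–60% rests on sparse, correlational evidence, so your rerun is the real test. A surviving gap calls for genetic rescue. A vanished gap implicates something bleach removes, though not necessarily Nora.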